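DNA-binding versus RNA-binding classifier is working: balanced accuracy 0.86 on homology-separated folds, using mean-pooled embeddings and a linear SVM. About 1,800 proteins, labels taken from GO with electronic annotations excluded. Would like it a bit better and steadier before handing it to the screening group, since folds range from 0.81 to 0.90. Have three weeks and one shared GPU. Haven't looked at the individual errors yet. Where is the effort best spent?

Spend the first few days on the errors, because labels are a likelier limit than the classifier. Rank the out-of-fold mistakes by distance from the boundary and read the worst 50 to 100 against UniProt and Pfam. I'd expect these groups:

- Some proteins bind both DNA and RNA, as many zinc finger proteins and helicases do. Give them both labels or evaluate them separately.
- Some labels are weak. Excluding electronic annotations still leaves high-throughput RNA interactome hits (often coded HDA) and complex subunits that never touch nucleic acid. Try dropping or downweighting these in training.
- Long proteins may have their binding domain diluted by mean pooling or lost to truncation. Check error rate against length.

If a whole family looks misplaced despite sound annotations, trace its GO term up to your class term and exclude any branch that doesn't imply binding, since evidence codes don't vouch for links between terms. Apply any label rule to the whole dataset, since correcting only the mistakes inflates the score.

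The fold range is not alarming. With five folds, sampling alone gives roughly two points either way, and uneven families add more. Check whether one large family dominates the worst fold, then compare changes on identical splits, using five repeats of stratified, homology-grouped cross-validation.

In week two, standardize the features, balance the class weights and tune C from 0.0001 to 10 in inner folds. Then try an RBF kernel, which takes minutes on a CPU. Use the GPU once to cache per-residue embeddings from the last layer and a couple of earlier ones, and compare mean plus max pooling with domain-only pooling. If your encoder is small, try ESM-2 650M or ProtT5. I'd skip fine-tuning, which overfits easily on 1,800 proteins. If nothing consistently gains a point or two, keep the current model.

Use the last week to calibrate the scores, set an uncertain band and report performance with a cluster bootstrap interval. Ask the screening group what they will submit, because this model will call even a nonbinder DNA-binding or RNA-binding. For unfiltered proteins, adding a "neither" class matters more than any of the tuning.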